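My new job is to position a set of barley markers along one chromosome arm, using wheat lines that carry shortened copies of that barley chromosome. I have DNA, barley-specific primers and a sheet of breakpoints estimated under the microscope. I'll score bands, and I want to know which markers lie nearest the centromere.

Ordinarily I'd call anything in the shortest chromosome proximal, but that assumes everything beyond its break is gone. In Chinese Spring wheat, 4AL-13 keeps near-tip sequence, and microscope estimates misorder several other 4AL breakpoints. I don't know whether these barley chromosomes share either problem.

So I'll run all the lines together, with intact-chromosome, wheat-only and arm-specific controls, and order them by nested marker losses. Conflicts that survive reordering will suggest a retained fragment, and I'll place those markers from the other lines. I'll write "proximal" only where every less deleted line agrees.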